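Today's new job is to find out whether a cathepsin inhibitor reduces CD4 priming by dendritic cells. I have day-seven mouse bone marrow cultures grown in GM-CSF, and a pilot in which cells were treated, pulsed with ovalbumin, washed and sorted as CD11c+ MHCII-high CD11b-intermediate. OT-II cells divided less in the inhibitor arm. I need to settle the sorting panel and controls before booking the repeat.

The growth factor here is GM-CSF, and that settles my panel. In these cultures, the MHCII-high CD11b-intermediate gate already holds almost exclusively mature DCs.

I would worry about hidden precursors if the marrow had grown in FLT3L. There, CD115+ CX3CR1+ cells can fill about half the MHCII-high cDC2 gate, taking up plenty of antigen while priming poorly, and I would have to sort double-negative cells. That problem does not apply to the population I am collecting, so I will keep the existing gate.

I will split each mouse's culture between inhibitor and vehicle, pulse both with the same ovalbumin dose, wash, and sort live singlets using identical boundaries. Then I will titrate equal numbers of viable DCs against dye-labelled naive OT-II cells and measure division after three to five days. Unpulsed DCs will give the background, and peptide-pulsed DCs will help distinguish impaired processing from a general loss of stimulatory ability. If the reduction repeats with viability intact, I will report that the inhibitor reduces priming by these DCs.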